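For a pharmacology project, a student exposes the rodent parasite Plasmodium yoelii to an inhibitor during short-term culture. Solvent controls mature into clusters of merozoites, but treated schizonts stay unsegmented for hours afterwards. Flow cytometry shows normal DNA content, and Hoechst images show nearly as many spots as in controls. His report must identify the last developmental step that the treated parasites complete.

Plasmodium chromosomes move apart inside an intact nuclear envelope, so a single nucleus can contain more than one DNA spot.

Question 1. Has the student shown that nuclear division finished?

He has not. His spots report chromosome segregation. The last nuclear division accompanies segmentation, so these cells may have stalled with separated chromosome sets still sharing nuclei.

Question 2. What should he measure next?

He should take Giemsa smears and Hoechst aliquots at one late time point and tally nuclear bodies and foci separately. Both tallies need the same bins, with the highest chosen from mature P. yoelii controls to reflect the final division. After checking that the stains agree in segmented controls, he should compare treated and control cells stain by stain.

Question 3. What would many foci but roughly half as many Giemsa nuclei mean?

With normal DNA content, that would be consistent with segregation followed by a failed final division. The evidence behind this interpretation is sparse, and Giemsa may undercount tightly packed nuclei. He should present both tallies and seek envelope imaging before making a firm claim.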